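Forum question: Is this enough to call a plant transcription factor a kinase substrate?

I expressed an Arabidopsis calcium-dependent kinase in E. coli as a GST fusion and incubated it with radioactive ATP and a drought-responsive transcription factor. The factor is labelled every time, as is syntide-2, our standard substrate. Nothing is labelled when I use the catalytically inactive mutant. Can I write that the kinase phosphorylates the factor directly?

Best answer: For now, write that the GST-fusion preparation phosphorylates it and that tag independence is untested. A fusion can label a protein that the untagged kinase leaves alone while treating its usual substrate normally. Syntide-2 therefore proves only that the enzyme works, and the inactive mutant would lose genuine and tag-enabled activity alike.

Cleave GST from half of one batch, remove the free tag and protease, and mock-treat the other half. Confirm on a gel that the cut enzyme is intact. Assay both halves and a His-tagged version on the factor and syntide-2, using equal enzyme molarity, times and detection settings within the linear range. Subtract background, then divide each form's factor signal by its syntide-2 signal.

Similar ratios, together with your mutant, support direct phosphorylation in vitro. If cleavage removes only the factor's labelling, the activity depends on the tagged preparation. If it removes both signals, suspect damaged enzyme. The evidence for this problem comes from one kinase, so you need the comparison to learn whether yours is affected.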